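Dear colleague,

Counting side-by-side sister astrocytes is meant to reveal how much division is going on in a developing mouse brain. Unfortunately, the pairs persist long after most division ends, probably because maturing sisters stop moving apart, and quiet tissue looks busy.

Counting T cells in a lymph node is meant to reveal whether their response has been suppressed. Yet unsuppressed nodes can hold fewer, probably because their cells have already set off around the body. Both counts reflect how long things stay, which brings me to your proposal.

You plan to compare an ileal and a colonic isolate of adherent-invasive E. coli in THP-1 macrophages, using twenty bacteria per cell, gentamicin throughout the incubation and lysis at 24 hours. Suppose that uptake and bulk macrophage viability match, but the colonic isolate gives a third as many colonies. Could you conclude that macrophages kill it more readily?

Your macrophage is the lymph node, and the colonic isolate may simply be quicker to move on. Bacteria that emerge alive are killed by gentamicin, and bulk viability can miss the individual cells ejecting them. Sustained differences in exit could produce your whole threefold gap, so you might call a capable survivor weak.

Departed T cells can be found in the spleen, but you must arrange to spare your bacteria. Wash twice at 22 hours, leave out the antibiotic for two, then plate supernatant and lysate. Low release would be consistent with clearance, whereas high release would leave your conclusion unsupported. Please also follow both isolates in macrophage-free supernatant by colony counts, since the earliest doublings can escape optical density, and narrow the window if either multiplies within it.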